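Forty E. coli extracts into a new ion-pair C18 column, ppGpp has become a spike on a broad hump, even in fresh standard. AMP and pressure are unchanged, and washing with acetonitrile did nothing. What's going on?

My best bet is metal buildup on the inlet frit and packing, which can appear long before the column wears out. ppGpp binds divalent metals strongly, so some of it drags into a hump, while AMP barely notices. Acetonitrile won't remove metals.

Replace the guard, if you have one, and inject standard. If the hump remains, check that the column tolerates pH 8, flush out the buffer with 5% methanol, then wash to waste with 50 mM EDTA, pH 8.0, for an hour at 0.5 mL/min. Rinse with 30 mL of 5% methanol before raising the organic content, or the EDTA will precipitate, and re-equilibrate with at least 30 column volumes of fresh ion-pair buffer. For a quick test beforehand, inject AMP, ADP and ATP, then ppGpp with 1 mM EDTA. Worsening shape with more phosphates, and improvement with EDTA, point to metals, though good ATP doesn't exclude them.

Next likeliest is a coating of polyphosphate or nucleic acid from the extracts. If EDTA fails, try 0.5 M salt in 10% methanol, followed by a thorough rinse. Incomplete ion-pair equilibration or a drifted buffer pH is less likely, and would usually shift retention too. Fresh buffer and the long equilibration cover both.

If nothing helps, suspect column damage and switch to one with PEEK-lined or inert hardware. To prevent a repeat, wash with EDTA every 20 to 25 injections, sooner if ppGpp deforms. You can also add about 0.1 mM EDTA to both eluents for UV work, or 5 µM medronic acid for MS. Run a ppGpp standard every ten extracts, and rerun your later samples, since integrating only the spike underestimates ppGpp. If UV still can't pick out your expected levels in spiked extracts, measure ppGpp separately by strong anion exchange.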